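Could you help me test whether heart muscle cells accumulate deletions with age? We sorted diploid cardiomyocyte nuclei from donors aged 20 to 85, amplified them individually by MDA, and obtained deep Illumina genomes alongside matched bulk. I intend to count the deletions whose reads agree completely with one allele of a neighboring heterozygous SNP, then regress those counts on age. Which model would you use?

Those counts need replacing before any regression. Only about a quarter of the genome is phaseable, and complete agreement sacrifices nearly a third of genuine deletions there, because misaligned or wrongly clipped reads pass for reference.

1. Reassign reads using the consensus of each junction. Require two or more deletion reads on one haplotype, at most one non-supporting read beside them, and zero deletion reads on the opposite haplotype.
2. Remove events seen or inadequately covered in bulk, those with over 40% inverted pairs, and those whose internal heterozygous SNPs average above 10% minor allele fraction.
3. Model the remaining artifacts cell by cell. Divide candidates with support c by positions with c phaseable reads to get T(c). Fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), keeping parameters nonnegative. Exclude failed or nondecaying fits.
4. Report individual calls from the smallest threshold where ΣE/ΣT, summed upward, falls below 0.1.
5. Scale the plateau k1 to the genome, and regress that burden on age with donor as a random effect.

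Confirm the one-read tolerance by checking how much it improves recovery of known, phaseable inherited heterozygous deletions.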